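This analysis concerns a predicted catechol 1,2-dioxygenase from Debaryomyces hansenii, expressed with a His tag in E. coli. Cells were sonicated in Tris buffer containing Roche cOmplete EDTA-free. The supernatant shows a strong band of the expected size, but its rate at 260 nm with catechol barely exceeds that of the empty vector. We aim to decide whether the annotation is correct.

We will treat this result as inconclusive, because cOmplete EDTA-free can remove over nine tenths of a yeast catechol dioxygenase's activity. Evidence covers one enzyme, so we will test ours. We will lyse halves of a fresh pellet with and without cocktail and assay promptly against empty vector. Neither will be frozen, since storage also causes false negatives. Some cocktail-free lysate will then receive cocktail at the original dose and exposure time. If omission reveals activity and addition lowers it, we will score the gene functional. Only continued inactivity will prompt questions about iron loading or annotation.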